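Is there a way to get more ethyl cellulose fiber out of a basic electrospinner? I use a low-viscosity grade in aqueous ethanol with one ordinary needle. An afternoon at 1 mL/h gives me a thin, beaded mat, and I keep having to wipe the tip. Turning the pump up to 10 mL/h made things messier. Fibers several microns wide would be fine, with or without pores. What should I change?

The standard advice is to back off once the jet misbehaves, but that assumes every higher rate will be worse. With your mixture, there can be a second, much better operating range at 100–150 mL/h.

Keep your needle and point it downward in a fume hood, with the collector grounded. A good starting recipe is 20% polymer in 8:2 ethanol/water by weight, at 15 kV over 20 cm. Then try 30, 60, 100, and 150 mL/h, even if the first two still stutter. Watch the pump, which may stall if you go higher.

Toward the top, the cone will seem to vanish up the needle. Leave it running, because that is how the steady state looks. You should get porous microfibers instead of a puddle, with no beads and better uniformity than you have now. Output can reach a couple of dozen grams an hour, though the mats are weaker.

This has not been established across many rigs, so repeat your fastest steady run and check by electron microscopy that the fibers are separate and bead-free.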